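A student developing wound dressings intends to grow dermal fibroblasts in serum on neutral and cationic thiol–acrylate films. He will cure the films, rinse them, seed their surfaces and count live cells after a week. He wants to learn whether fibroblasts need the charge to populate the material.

Would sparse growth on neutral films settle it? No. With glioblastoma cells, rinsed neutral gels do poorly, yet dialysis plus ethanol raises their one-week live counts about tenfold, equalling highly charged gels. The cause is unknown.

Does that apply to fibroblasts? That is untested, so he should seed every formulation, neutral included, both rinse-only and after several days of water dialysis and an hour in 70% ethanol, washing and equilibrating all films first.

What should he decide? If neutral films catch up, he should drop the claim that charge is required and treat all future films.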